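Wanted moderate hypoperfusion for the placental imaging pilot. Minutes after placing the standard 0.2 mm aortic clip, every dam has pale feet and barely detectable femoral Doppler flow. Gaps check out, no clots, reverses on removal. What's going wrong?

The clip is almost certainly too tight for the moderate reduction you want. A 0.2 mm gap nearly occludes a rat aorta on placement. The 40% reduction often quoted for it doesn't describe aortic flow at that stage, before collaterals compensate. Clips are also less forgiving in large dams.

1. Test the gap first. For an acute aortic flow reduction of 35 to 40%, start around 0.43 mm, with 0.38 and 0.48 mm ready, since the right size varies with dam and clip. In one or two terminal dams, record distal aortic flow with a transit-time probe for ten minutes before and five after clipping. Adjust in small steps, as flow changes nonlinearly with gap. Choose the gap that lowers uterine flow by about 30 to 50%, with any ovarian clips in place, since aortic and femoral flows are only proxies.
2. Low systemic pressure may be exaggerating the effect. Keep dams at 37°C, give warm saline and use the lightest adequate anaesthesia. Pale forepaws or low carotid pressure point this way.
3. Spasm or trapped tissue can narrow the lumen further. Clear the fat, exclude the vena cava and seat the clip squarely. Spasm should ease with warm saline, a drop of lidocaine and 15 minutes' wait.

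If flow returns stepwise with wider gaps, you have your answer. Don't recover dams whose feet stay pale and cold, because they risk paralysis.

If no gap gives a reproducible reduction, use an adjustable occluder for acute imaging, or clip the uterine and ovarian arteries instead, which spares the legs, though fetal loss remains high.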